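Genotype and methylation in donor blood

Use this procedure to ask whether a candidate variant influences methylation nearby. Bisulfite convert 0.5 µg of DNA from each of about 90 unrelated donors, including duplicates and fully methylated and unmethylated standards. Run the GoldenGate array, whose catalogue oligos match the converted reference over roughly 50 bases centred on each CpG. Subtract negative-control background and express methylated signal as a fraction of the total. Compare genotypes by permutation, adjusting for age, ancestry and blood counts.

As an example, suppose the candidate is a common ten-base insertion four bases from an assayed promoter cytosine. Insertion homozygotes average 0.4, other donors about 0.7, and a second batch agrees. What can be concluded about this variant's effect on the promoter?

Your comparison assumes that the assay reads DNA from each genotype equally well. Here the oligos match the reference, while the insertion puts ten extra bases almost next to the interrogated cytosine. GoldenGate needs those oligos to anneal, extend and ligate, and a disruption that large and that close is likely to cripple the reaction on the insertion allele.

You might hope this cancels, since both the methylated and unmethylated signals suffer and you take a fraction. That works for a modest, equal loss. Once specific signal collapses, however, the fraction mostly reflects residual background, nonspecific products and differences between the two channels. These can readily give an intermediate value such as 0.4, whatever the true methylation.

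The genotype pattern fits that explanation. In heterozygotes, the intact reference allele would supply nearly all the signal, so they would read about 0.7, like reference homozygotes. Only insertion homozygotes would shift. A real local effect on each chromosome would more naturally put heterozygotes near 0.55, so check that pooling the other donors has not hidden such a step.

Your controls do not settle this. The standards test the probe only on whatever sequence they carry, and duplicates and a second batch reproduce the same mismatch. Permutation and covariate adjustment cannot remove an error that follows genotype itself.

You therefore cannot conclude that the insertion changes promoter methylation, and the likeliest reading is probe failure in insertion homozygotes. Look at total intensity by genotype, where I would expect a reduction in heterozygotes and near-background values in insertion homozygotes. Then exclude this probe and measure the site by bisulfite amplicon sequencing, with primers outside the insertion and clear of other variants. Reads from heterozygotes will be especially useful, because they let you compare both alleles within the same donor.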